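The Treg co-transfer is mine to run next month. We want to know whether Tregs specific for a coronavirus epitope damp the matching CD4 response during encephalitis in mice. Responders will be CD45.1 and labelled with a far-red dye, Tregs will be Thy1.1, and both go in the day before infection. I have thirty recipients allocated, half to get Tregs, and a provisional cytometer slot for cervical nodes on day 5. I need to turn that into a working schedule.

Day 5 nodes alone won't do. In this model I should expect more responders there with Tregs, even though division is inhibited by then. Day 3 would be worse, with counts and dye dilution both raised. Only day 4 has lower node counts, whereas spleen and brain are lower all along. The likely reason is that divided cells are being held in the node, but I need the same samples regardless.

Thirty mice gives me five per group on each of days 3, 4 and 5. I'll take nodes, spleen and brain from all of them. Percentages depend on what host cells are doing, so I'll use beads for absolute numbers of CD45.1 responders and gate out the Thy1.1 cells. Sparse brain samples before day 5 are normal.

I'll read the dye in nodes and spleen, without trying to resolve more than about nine divisions. My verdict will come from laying those profiles beside the counts for all three organs across the days. I'll change the cytometer booking to three consecutive afternoons and split the cages accordingly.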